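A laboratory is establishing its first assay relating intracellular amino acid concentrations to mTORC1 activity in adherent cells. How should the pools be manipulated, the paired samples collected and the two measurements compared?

Begin with a starvation and refeeding time course, using sister wells for LC-MS and immunoblotting. Grow cells in six-well plates to 70 to 80% confluence and refresh the medium two hours beforehand. Rinse twice, starve for 50 minutes in amino acid-free medium with 10% dialysed serum, then restore amino acids and collect at 0, 5, 15, 30 and 60 minutes. Keep glucose, serum, pH and temperature constant.

Next, withdraw leucine alone and add back 0, 10, 30, 100 or 400 µM for 15 minutes. Include fed cells and a 250 nM Torin1 control. Avoid raising pools with cycloheximide for this assay. It also stops replacement of mTORC1 inhibitors that can be short-lived, such as REDD1 and the GATOR1 subunit NPRL2, so it may exaggerate the response to amino acids.

Put paired wells on separate plates and stagger treatments so that harvest times match. For metabolites, rinse twice with ice-cold saline within about ten seconds, because longer washing loses amino acids. Add 1 mL of 80% methanol at dry ice temperature containing isotope-labelled standards, scrape, spin and store the supernatant at −80 °C. Process a cell-free well to estimate carryover, and use another sister well for cell number and volume. HPLC with derivatisation works well if LC-MS is unavailable.

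For signalling, lyse immediately in cold buffer with protease and phosphatase inhibitors. Load 15 to 20 µg and quantify phospho-S6K T389 over total S6K within the linear range, with a common reference lysate on every gel.

Plot that ratio against each amino acid's intracellular concentration across at least three independent experiments. Fit a sigmoid to the titration if it spans both plateaus, and analyse the time course separately because signalling lags behind the pools. Whole-cell measurements average cytosol and organelles, so the midpoint is an apparent threshold rather than a sensor affinity. Pilot the blots first, so that you only pay for LC-MS on informative conditions.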